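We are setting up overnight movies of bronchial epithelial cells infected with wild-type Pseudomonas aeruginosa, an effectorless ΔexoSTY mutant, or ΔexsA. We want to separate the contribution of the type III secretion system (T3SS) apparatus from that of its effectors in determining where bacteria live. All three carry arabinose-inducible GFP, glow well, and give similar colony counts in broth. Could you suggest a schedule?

First, replace the inducible plasmid in wild type and ΔexoSTY with a T3SS-promoter GFP reporter. The effectorless strain still has a working apparatus, so it counts as secretion-competent. Leave inducible GFP only in ΔexsA, where the reporter would stay dark.

Inducing that plasmid with arabinose can weaken secretion and cytoplasmic spread, pushing competent strains toward the vacuolar pattern of ΔexsA. Good fluorescence and colony counts do not rule this out.

Use a multiplicity of 10. Three hours later, change to medium with propidium iodide and 200 µg/mL amikacin. Between 3.5 and 3.75 hours, dilute 10% L-arabinose tenfold into the ΔexsA wells alone. Collect hourly frames from hours 4 through 20, scoring location only in invaded cells without propidium iodide uptake. Brightness is not comparable across promoters.

Your reporter results will cover T3SS-expressing bacteria and miss some vacuolar ones. For the full distribution, stain parallel fixed wells with inside/outside antibodies.

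Beforehand, measure wild-type spread with each label, since the effect is documented for only one background and construct.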